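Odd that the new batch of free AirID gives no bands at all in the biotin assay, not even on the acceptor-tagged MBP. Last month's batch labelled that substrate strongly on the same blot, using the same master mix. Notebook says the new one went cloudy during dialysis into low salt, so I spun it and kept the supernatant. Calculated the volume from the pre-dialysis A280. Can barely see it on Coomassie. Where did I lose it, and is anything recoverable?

You almost certainly lost it in the pellet. The cloudiness was AirID precipitating in low salt, so the pre-dialysis A280 greatly overestimated what remained, as the faint Coomassie band confirms. Last month's batch clears the substrate, master mix and detection. The remaining question is whether the soluble trace is active, since even a little ligase should label an acceptor tag.

1. Find the pellet if you still have it, and run equivalent fractions of pellet, supernatant and pre-dialysis material beside a dilution series of the good batch. A heavy pellet band confirms the loss. If neither fraction accounts for it, check the dialysis membrane for stuck protein or a leak.

2. Spin the supernatant again and estimate its concentration from the gel, since aggregates inflate A280. Assay it against the same amount of old enzyme. If they match, bring it to 300 mM NaCl and concentrate it gently. If it is still inactive, discard it.

3. Resuspend the pellet gently in cold 50 mM Tris pH 8, 500 mM NaCl, 10% glycerol and 1 mM DTT. Leave it for an hour, spin hard and assay the supernatant. Low-salt precipitation sometimes reverses, but if this fails, a fresh prep is a better use of time than refolding from urea.

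4. Check for leftover eluate or side fractions, which are your best chance of recovering good enzyme.

For the next prep, use last month's buffer if it differed. Otherwise, try the buffer above with 300 mM NaCl, and keep the protein at around 1 mg/mL during exchange. Test a small aliquot first, and consider a desalting column, which is much quicker than dialysis. Measure the concentration after the final spin, then snap-freeze single-use aliquots at −80 °C.

If you need low salt for the assay, dilute the enzyme straight into the reaction. Use last month's batch in the meantime, but reserve a few aliquots as your activity standard.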